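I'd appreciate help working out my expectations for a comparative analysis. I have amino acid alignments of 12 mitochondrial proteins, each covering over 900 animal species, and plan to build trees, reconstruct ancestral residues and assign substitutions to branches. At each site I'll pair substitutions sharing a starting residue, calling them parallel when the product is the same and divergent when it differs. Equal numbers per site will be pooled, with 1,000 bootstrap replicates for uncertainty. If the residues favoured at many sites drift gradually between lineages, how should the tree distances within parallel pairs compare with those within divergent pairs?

Parallel pairs should be separated by shorter tree distances, on average, than divergent pairs. Equivalently, the parallel-to-divergent ratio should be highest among close relatives and decline with distance.

Closely related lineages still have similar preferences at a site, so when both leave the same starting residue, they tend to accept the same replacement. Distant lineages have had time to develop different preferences and are more likely to end up with different products. With constant preferences, the product would be roughly independent of distance, and the two distributions should approximately coincide. Taking equal numbers of each pair type per site prevents differences between sites from creating the contrast.

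One might wonder about hidden codon differences, since relatives could share a codon that puts a particular replacement one mutation away. For that to produce a broad pattern, codon states would have to both alter the accessible replacements and persist across clades. Most synonymous codons differ only at the third position, share most of their amino acid neighbours, and turn over much faster than residues in animal mitochondria. The more persistent differences mainly involve the separate codon families of serine and leucine. Any contribution should be limited, and it pushes in the same direction, so the prediction stands.

Expect overlapping distributions, with the parallel one shifted towards shorter distances. If drift affects many sites over the timescale of your tree, the bootstrap interval for mean parallel minus mean divergent distance should lie below zero.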